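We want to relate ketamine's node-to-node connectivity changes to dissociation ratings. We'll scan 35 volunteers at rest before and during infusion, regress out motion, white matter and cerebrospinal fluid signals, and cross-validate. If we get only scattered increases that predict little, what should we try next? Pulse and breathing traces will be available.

All your folds would share one preprocessing recipe. Validation can't expose uncertainty introduced upstream of it, so even a disappointing answer can seem too definite. In eye tracking, merely refitting a model from another random start can decide whether classification is significant.

Your untested step is noise removal, which probably leaves drug-related artefacts that mask decreases. Adding the traces won't suffice. Under ketamine, both physiological and tissue regression give mostly increases, whereas independent component analysis (ICA) denoising gives many more changes, mostly decreases.

Next, remove ICA noise together with the traces and 24 motion terms, and compare with the non-ICA models. Add phase-randomised ICA and physiological regressors to your tissue model to check whether sheer number explains the difference. Report every pipeline, whichever best predicts the ratings.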